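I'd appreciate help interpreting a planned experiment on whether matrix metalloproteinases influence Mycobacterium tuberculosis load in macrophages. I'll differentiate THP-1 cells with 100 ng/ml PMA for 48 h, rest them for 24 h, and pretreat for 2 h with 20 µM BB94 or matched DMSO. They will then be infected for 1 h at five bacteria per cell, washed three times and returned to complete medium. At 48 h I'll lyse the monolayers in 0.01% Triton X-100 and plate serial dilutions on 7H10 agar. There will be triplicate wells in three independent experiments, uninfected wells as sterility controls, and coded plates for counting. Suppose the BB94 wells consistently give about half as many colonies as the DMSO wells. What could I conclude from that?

Colony counts from a lysed monolayer measure the culturable bacteria still associated with attached cells, so one possibility is that BB94 simply leaves fewer macrophages in each well. To explain the whole result, it would have to remove roughly half of them. That is unlikely here. THP-1 cells treated with this much PMA are adherent and have largely stopped dividing, leaving little growth to inhibit. Batimastat is also generally tolerated at this concentration, the exposure is brief, and DMSO is matched. A nuclear count in parallel infected wells would document this, but host cell loss is not the likely explanation.

Timing places a more relevant limit on the interpretation. The drug is given before infection and, as described, is not replaced after washing. Halving the initial uptake could halve the 48 h count just as readily as restricting later growth could. Either would be a real effect on bacterial load, so this affects the mechanism proposed while leaving the finding intact.

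Target attribution also needs some restraint. BB94 inhibits many matrix metalloproteinases at nanomolar concentrations, and at 20 µM it will also inhibit related enzymes such as ADAM17, which sheds TNF and surface receptors. Direct antibacterial action is a weaker alternative, because the bacteria meet free drug for an hour at most before washing and dilution.

A consistent halving would therefore support the conclusion that BB94 pretreatment lowers the viable M. tuberculosis load in THP-1 macrophages at 48 h by about twofold, or 0.3 log. This is consistent with host metalloproteinase activity favouring infection, although it does not identify an enzyme or demonstrate increased killing. Plating immediately after the washes would separate uptake from subsequent growth, and knockdown of candidate enzymes would establish whether matrix metalloproteinases specifically are responsible.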